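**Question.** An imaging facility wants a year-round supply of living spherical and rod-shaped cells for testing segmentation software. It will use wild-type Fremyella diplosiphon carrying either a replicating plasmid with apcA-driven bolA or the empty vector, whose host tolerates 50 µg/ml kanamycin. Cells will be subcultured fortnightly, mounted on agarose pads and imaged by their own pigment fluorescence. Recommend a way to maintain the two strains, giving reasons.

**Model answer.** Unequal staining, a familiar problem in segmentation, does not arise because no stain is used.

The difficulty lies in continuously selecting for a plasmid whose product is dangerous in excess. Cells differ in how many copies they hold, and stringent selection probably favors those that will also overproduce most severely. BolA supplies the desired spheres, but too much apparently destroys them. A shared medium at 50 µg/ml would therefore leave the facility with rods alone.

The overexpressor's limit, which has to be found empirically, is about 3.5 µg/ml, an order of magnitude below the control's dose. Both strains should be kept there, with reserves near 2, and grown under green light, since red light makes even the empty-vector cells spherical. Stability means repeated subculture without blue or pink phycobiliproteins appearing in the supernatant, because a first passage can overstate the workable dose some fourfold. Elevated BolA should be confirmed by immunoblot. If plasmid-free cells also grow at this concentration, the facility should check the plasmid regularly and restart from early-passage stocks, leaving the kanamycin low.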